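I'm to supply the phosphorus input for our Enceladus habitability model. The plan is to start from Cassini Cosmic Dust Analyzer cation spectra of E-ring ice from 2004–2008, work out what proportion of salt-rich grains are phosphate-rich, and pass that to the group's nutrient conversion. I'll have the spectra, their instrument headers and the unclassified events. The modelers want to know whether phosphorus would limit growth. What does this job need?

My main decision is the denominator. In these data, recognized phosphate-rich grains sit mostly in impact-triggered recordings, yet the bulk of the salt-rich class is ion-triggered. Dividing by everything would hand the modelers a share nearly threefold below the impact-only value, and they would never see that a choice had been made. I need to send both.

First I'll identify the grains by 125, 165 and 187 u, each within 1 u, together with 63 u and, if recorded, 23 u. Spectra triggered by Na⁺ lack 23 u, so I must calibrate those without it.

Next I'll cross-tabulate subtype and trigger mode. If a fraction f of my salt-rich spectra are impact-triggered, luck would put all k phosphate spectra there with probability f^k. If only most are there, I'll take the binomial tail. Similar shares in both modes would let me keep the ordinary count.

Then I'll compute the whole-class share and the fraction p among the N impact-triggered salt-rich spectra, with standard error √[p(1−p)/N]. If the restricted run needs a carbonate-to-phosphate ratio, both counts must come from those N.

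Which should be the baseline? Nobody has shown that restricting is more accurate: phosphate spectra might fall out of the class when they lose Na⁺, or the grains might just be better at firing the impact trigger. I'll crop impact-triggered spectra immediately after Na⁺ and have a colleague reclassify them blind. Equal survival across subtypes means using the whole class. If mainly phosphate spectra vanish, I'll restrict and look for their peaks in ion-triggered events outside the class. About pN(1−f)/f of them would back that choice, and none would send me back to the whole class. Without time for this, I'll supply a range.

Either way, I'll request two model runs, and we'll call phosphorus limiting or sufficient only where they agree.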